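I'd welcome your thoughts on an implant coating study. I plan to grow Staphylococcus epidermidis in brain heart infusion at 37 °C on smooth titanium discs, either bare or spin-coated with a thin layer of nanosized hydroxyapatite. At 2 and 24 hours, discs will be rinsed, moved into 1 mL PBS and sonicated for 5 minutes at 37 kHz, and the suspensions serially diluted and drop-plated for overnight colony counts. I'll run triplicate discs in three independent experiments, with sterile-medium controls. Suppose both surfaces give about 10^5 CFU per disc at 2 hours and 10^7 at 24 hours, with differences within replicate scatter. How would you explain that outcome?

Your counts rise about 100-fold on both surfaces, so the bacteria attach and accumulate readily on each. That makes biological sense. Hydroxyapatite is a poorly soluble, biocompatible mineral with little intrinsic antibacterial activity, and a thin layer on a smooth disc adds little shelter for cells about a micrometre across. In brain heart infusion, both surfaces also acquire a film of medium components that softens their chemical differences. By 24 hours, accumulation depends largely on nutrients and on cells sticking to one another.

Colony counts do depend on what sonication releases, so I considered whether cells might cling harder to the coating. That would lower the coated counts and imitate an antibacterial effect, but you have no reduction to explain. To produce your result, the coating would have to carry more bacteria and retain just enough of them to cancel the excess, both in a sparse early layer and in a population 100 times larger. Such a coincidence is unlikely, and it gives no good reason to doubt the comparison.

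The explanation is that S. epidermidis colonises the two surfaces about equally well. Under these conditions, and within the resolution of your three experiments, the nanosized hydroxyapatite neither inhibits nor promotes early attachment or 24-hour accumulation of viable bacteria compared with bare titanium.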